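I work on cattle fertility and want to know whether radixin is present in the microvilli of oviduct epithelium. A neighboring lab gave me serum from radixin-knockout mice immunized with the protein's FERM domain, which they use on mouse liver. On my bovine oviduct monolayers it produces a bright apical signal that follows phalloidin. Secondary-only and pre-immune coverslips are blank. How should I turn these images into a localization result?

Ordinarily you would quantify overlap with actin and cite the blank controls, but ezrin or moesin staining could pass both tests. These relatives have very similar FERM domains, and a radixin-null mouse can respond to them despite making its own. Mouse liver also says nothing about expression in bovine oviduct. Where radixin is scarce, slight recognition of plentiful ezrin could produce your whole image.

Make abundance your priority. Blot 25 µg of monolayer lysate next to liver and probe for all three proteins, with purified standards starting at about 2–8 ng and adjusted to span your signals. Assign the serum's bands by seeing which disappear when each protein is depleted from cells expressing them, since ezrin and radixin migrate close together.

Next, stain control, radixin-depleted and paralog-depleted bovine cells together, verifying each knockdown. Blots alone cannot predict binding after fixation. Fluorescence that ignores radixin depletion but falls with ezrin depletion points to ezrin.

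Adsorb a cross-reactive serum against the purified paralog and validate it again. If radixin is undetectable, choose cells that express it. Until then, describe apical labeling without attributing it to radixin.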